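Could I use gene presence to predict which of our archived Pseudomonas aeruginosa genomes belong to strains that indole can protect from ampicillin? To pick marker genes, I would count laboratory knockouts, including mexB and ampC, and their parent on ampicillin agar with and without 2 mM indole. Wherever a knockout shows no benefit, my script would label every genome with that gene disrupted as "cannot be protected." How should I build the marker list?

Best answer: Your script could spread a false label through the archive. P. aeruginosa mexB and ampC mutants lack protection on ampicillin agar at one indole dose, yet another dose protects them.

Retest each unresponsive knockout beside its parent, with ampicillin adjusted to inhibit them comparably. Include 0, 0.25, 1 and 2 mM indole, plus a higher dose if growth permits. At each, divide colonies with ampicillin by colonies without. Whenever indole reproducibly lifts that ratio above the knockout's indole-free baseline, remove the gene from your marker list.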